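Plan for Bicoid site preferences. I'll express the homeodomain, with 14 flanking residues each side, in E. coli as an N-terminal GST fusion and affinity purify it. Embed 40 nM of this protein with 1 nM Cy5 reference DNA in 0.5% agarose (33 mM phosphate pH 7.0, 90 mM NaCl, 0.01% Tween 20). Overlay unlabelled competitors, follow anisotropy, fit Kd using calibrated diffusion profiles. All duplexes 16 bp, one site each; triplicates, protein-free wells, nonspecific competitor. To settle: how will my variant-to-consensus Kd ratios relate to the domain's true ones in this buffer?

The measured protein differs from the free domain by carrying GST, which is bulky and forms dimers. Obstruction by the tag could change absolute affinity, but a similar energetic penalty for every duplex multiplies each Kd by the same factor and cancels in the ratio. To distort preferences, GST would have to alter base contacts or favour some sequences through avidity. The 14 flanking residues separate it from the domain, including the N-terminal arm that reads the minor groove. A 16 bp duplex with one site offers no second specific site for the partner domain, and binding two separate, freely diffusing duplexes gives no avidity. Any sequence-dependent tag effect should be small beside the severalfold changes typical of core substitutions.

An error in active protein concentration need not cancel so neatly. At 40 nM, the protein can bind an appreciable share of a tight competitor, so simple ratios of half-displacement concentrations could compress the differences. Here, however, Kd is fitted from whole titration curves with calibrated competitor concentrations, and the usual competitive mass-balance model accounts for that depletion. The same protein preparation and Cy5 reference serve every comparison, so any effect of the dye on reference affinity is shared.

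The gel could also mislead if variants reached the observation point differently from the calibration. Equal-length duplexes have almost identical size and charge, and the pores of 0.5% agarose, roughly hundreds of nanometres across, are far larger than either DNA or complex. A residual calibration error should therefore scale the competitors nearly equally.

The variant-to-consensus Kd ratios should match the domain's true ratios in this buffer to within fitting error, even if absolute values shift somewhat. A site that truly binds tenfold more weakly should read about tenfold weaker, with the poorest variants levelling off near the nonspecific competitor. Removing GST is unnecessary for this comparison.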